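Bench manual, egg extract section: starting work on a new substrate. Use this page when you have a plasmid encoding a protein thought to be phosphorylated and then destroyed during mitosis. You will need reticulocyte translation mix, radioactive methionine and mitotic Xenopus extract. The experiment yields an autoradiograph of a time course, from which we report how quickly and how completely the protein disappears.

1. Reserve half of the finished translation untreated. Testing only this half can mislead, because phosphates acquired in the lysate can hasten conversion to a hyperphosphorylated form that escapes destruction.
2. Strip the other half with alkaline phosphatase agarose (30 minutes, 37°C). Adjust the bead amount until the protein collapses to its fastest band, which shows that the treatment worked. A plain-bead incubation controls for heat and sticking.
3. Desalt each preparation on a spin column equilibrated in 20 mM Tris-HCl, pH 7.5. This traps the beads, keeping phosphatase out of the extract.
4. Mix 2 µL of each with 18 µL of one extract at 25°C, and sample for an hour. Keep radioactivity and lysate fraction alike so that only the pretreatment differs.
5. Express all forms together relative to time zero, since shifted protein is still present.
6. Adopt stripping if it delays the top band and leaves less residue. Otherwise skip it. The effect is documented for just one protein, so yours needs its own check.

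Do not extend this automatically to fractionated ligase assays, which may be unable to restore required phosphates.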